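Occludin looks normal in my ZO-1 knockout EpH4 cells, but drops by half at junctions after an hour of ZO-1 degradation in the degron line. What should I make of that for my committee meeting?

The likeliest explanation is that ZO-1 normally helps hold occludin at junctions, and your knockout cells have had time to compensate. ZO-2 is the obvious candidate, since the two are known to overlap in function in EpH4 cells. The results are compatible, and I'd present them that way.

There are four possibilities to distinguish:

- Compensation predicts that occludin recovers during prolonged degradation. Compare 0.5, 1, 2, 6, 24 and 72 hours, stain for ZO-2, and test whether ZO-2 knockdown affects the knockout more than the parental line.
- The drop could come from the treatment or from occludin being degraded along with ZO-1. Treat untagged cells with the ligand and blot for total occludin. Unchanged total levels would point to redistribution.
- The knockout could retain a truncated ZO-1. Check with antibodies against both ends, and try a second clone.
- Suddenly removing a scaffold may destabilize complexes built around it, which knockout cells never experience. This is uncertain for ZO-1, but such release can be brief, so recovery alone wouldn't prove compensation. Keep the early time points, and check whether returning occludin is continuous or patchy.

If time is short, prioritize the ligand control and the time course. Quantify all lines side by side at matched confluence, using an independent junction marker such as E-cadherin for the mask, since selecting junctions by occludin hides its loss.

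For the committee, you could say: "Acute ZO-1 loss halves junctional occludin, whereas knockout cells maintain it. This suggests compensation, and I am testing how long the drop lasts and whether ZO-2 is responsible for the difference."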